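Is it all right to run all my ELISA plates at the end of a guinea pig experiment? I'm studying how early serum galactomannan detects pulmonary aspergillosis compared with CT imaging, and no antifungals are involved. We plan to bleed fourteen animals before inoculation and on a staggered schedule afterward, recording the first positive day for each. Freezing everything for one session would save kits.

You can batch the follow-up samples, but read the initial ones before you allocate or infect any animal. A guinea pig that is already positive has no meaningful first positive day, and counting it would make the assay look misleadingly early. Subtracting its background may not reveal a rise, particularly near the top of the assay's range. By the final session, you would have lost the chance to replace it.

Persistent positivity without infection occurs in rabbits. The evidence is limited even there, and I cannot tell you whether your guinea pigs share it, so check a first batch before buying extras.

Assay during acclimatization against a cutoff chosen in advance. An index of 0.5 is a starting point to verify in your own uninfected animals. Confirm positives with new blood, replace those that stay positive, and test feed, bedding, fluids, and any antibiotics as possible sources. Get another result within a day before inoculation, within your blood volume limits, and then assign sampling schedules. Animals that convert after inoculation all belong in the analysis.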